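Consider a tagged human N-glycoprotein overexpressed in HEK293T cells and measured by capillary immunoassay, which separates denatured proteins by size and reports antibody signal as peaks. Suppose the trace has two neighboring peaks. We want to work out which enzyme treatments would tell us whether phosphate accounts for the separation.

Two peaks merge when a treatment removes whatever makes the forms migrate differently. For phosphatase to merge them, three things must hold: phosphate distinguishes the forms, the enzyme removes it, and the removal shows up in mobility. Persistent peaks mean that at least one condition failed, without saying which. A digested control substrate cannot establish the second condition for our target.

The ambiguity has real consequences. On immunoblots of an N-glycoprotein overexpressed in human cells, a pair can withstand phosphatase and PNGase F separately, yet merge with both. Whether glycan removal or the accompanying denaturation and buffers make the difference is unsettled, but a combined digest supplies both changes.

That digest needs a reference lacking only phosphatase, and the single treatments need an untreated reference. Four aliquots follow: untreated, phosphatase, PNGase F, and both. Match their denaturation and buffers, add protease inhibitors, and deglycosylate first.

Since digestion precedes separation, the reasoning carries over to capillaries. Run all four together, and take two peaks after PNGase F but one after both enzymes as evidence suggesting phosphorylation.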